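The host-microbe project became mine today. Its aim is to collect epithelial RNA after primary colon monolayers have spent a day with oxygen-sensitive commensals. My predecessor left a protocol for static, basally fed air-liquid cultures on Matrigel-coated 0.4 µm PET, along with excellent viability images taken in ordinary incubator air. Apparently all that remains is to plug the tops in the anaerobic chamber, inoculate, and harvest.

Every one of those images comes from cells with oxygen above them. On this membrane, removing that oxygen and adding bacteria could leave me little living epithelium to extract. I need 8 µm PET, but cells won't close over it with Matrigel alone. So I will anchor collagen I to it using plasma, aminosilane, and glutaraldehyde, dry the gel to a thin film, and only then apply Matrigel. Since this approach has had little independent testing, I will first check whole-membrane coverage after anaerobic coculture for each donor, with the old inserts alongside.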